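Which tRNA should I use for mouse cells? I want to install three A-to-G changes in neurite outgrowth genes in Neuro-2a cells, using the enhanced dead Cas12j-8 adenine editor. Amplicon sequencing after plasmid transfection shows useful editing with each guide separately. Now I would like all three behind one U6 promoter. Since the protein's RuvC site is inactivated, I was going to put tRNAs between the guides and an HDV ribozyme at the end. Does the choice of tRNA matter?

Picking a tRNA straight away would commit you to about 140 extra bases that you may not need, and any editing you saw would seem to justify them. Cas12j does require RuvC to process its guides in a test tube. Yet RuvC-dead, enhanced Cas12j-8 editors can edit three sites in HEK293T cells at roughly single-guide levels with only direct repeats between the spacers. Editing also appears to survive removal of HDV.

Support for this is narrow and may not extend to Neuro-2a, so check it in your line:

1. Clone three consecutive repeat-spacer units from your working guides between U6 and the terminator, with nothing else added.
2. Transfect that construct, each single guide, and a mix of the three singles in replicate. Use equal editor DNA and equal total guide DNA.
3. At each target adenine, divide array editing by control editing.

If the array keeps up with the mix, you are finished. If it alone falls behind, a different spacer order, a closing repeat or a 3′ ribozyme might help. Come back to choosing a tRNA only after those.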